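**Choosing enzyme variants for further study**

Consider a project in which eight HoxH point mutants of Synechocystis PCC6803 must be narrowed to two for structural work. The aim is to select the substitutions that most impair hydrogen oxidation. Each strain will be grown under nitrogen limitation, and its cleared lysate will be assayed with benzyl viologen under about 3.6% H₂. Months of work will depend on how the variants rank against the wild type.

Most people would first put lysate and dye together in an anaerobic chamber and compare the color a few hours later. Yet even wild-type lysate stops gaining color after about 30 minutes. Because extracts also reoxidize the dye, the plateau need not signify dead enzyme, and its height is a poor basis for ranking.

The remedy is to desalt each lysate into oxygen-free buffer, allowing for roughly fivefold dilution, and then supply 2.5 mM reduced glutathione. Desalted lysate runs faster but tails off at around 100 minutes. With the thiol as well, it continues past two hours and reaches approximately double the untreated maximum. Cysteine at 2.5 mM or DTT at 1.25 mM can stand in when air has been excluded, whereas oxidized glutathione is inhibitory. The column may remove small inhibitors, and thiols may lower the redox potential, but these explanations remain conjecture.

Oxygen exclusion matters greatly, since seconds of exposure depress the initial rate about tenfold and can make a healthy variant look crippled. Glutathione returns it to at most about half the unexposed maximum over two hours. Raising the concentration to 10 mM improves peak recovery, but lengthens the lag in unexposed lysate. For ranking, replace any exposed sample.

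Measure at pH 6.8 and 30 °C in 50 mM phosphate, 10% glycerol and 1 mM benzyl viologen. Before screening, follow one wild-type lysate for 200 minutes with neither treatment, each separately and both, all at equal protein. Include a thiol-only blank and any customary NADH or dithionite activation, over which this recipe has no proven advantage. Subtract corresponding blanks without hydrogen, because those activators can supply electrons themselves.

Retain the customary activation if nothing beats it, take one step if that suffices, and otherwise use both. Prepare all nine strains that way, and choose the two variants from their corrected maximal rates.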